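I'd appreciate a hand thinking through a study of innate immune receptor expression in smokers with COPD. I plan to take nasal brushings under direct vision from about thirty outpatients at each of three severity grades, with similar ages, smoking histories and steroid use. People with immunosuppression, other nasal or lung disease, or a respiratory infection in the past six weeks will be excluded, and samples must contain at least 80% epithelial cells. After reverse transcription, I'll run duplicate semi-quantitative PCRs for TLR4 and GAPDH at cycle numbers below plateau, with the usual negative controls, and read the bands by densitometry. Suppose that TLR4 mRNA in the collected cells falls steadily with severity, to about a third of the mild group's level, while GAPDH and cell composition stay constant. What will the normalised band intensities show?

The TLR4/GAPDH ratio should fall stepwise, highest in mild disease, intermediate in the middle grade, and roughly a third of the mild value in the most severe group. GAPDH bands will look similar throughout.

Below plateau, product yield is approximately proportional to starting template, and a constant GAPDH corrects for differences in RNA input. Densitometry may compress or stretch the ratio somewhat, but a threefold difference is about 1.6 PCR cycles and is well within its reach. Individual values will overlap, though thirty patients per grade should reveal the trend. Similar ages, smoking, steroid use and cell composition leave little to obscure it.

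Whether the nose mirrors the lower airways would matter if you were using these values to estimate bronchial TLR4. Here the decline occurs in the very cells you are measuring, so their resemblance to lung cells cannot alter the bands. Test the ratios for a trend across the three grades, and describe the result as nasal epithelial TLR4 mRNA decreasing with COPD severity.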